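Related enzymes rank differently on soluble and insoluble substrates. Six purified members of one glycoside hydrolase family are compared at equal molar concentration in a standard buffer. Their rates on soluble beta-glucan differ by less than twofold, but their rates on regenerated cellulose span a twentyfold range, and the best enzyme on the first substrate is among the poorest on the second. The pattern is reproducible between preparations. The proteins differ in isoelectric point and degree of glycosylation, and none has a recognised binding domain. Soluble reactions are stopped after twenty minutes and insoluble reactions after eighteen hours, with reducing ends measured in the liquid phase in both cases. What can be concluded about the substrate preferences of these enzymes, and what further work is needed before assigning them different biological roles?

The enzymes differ reproducibly in soluble product released under these conditions, but this does not yet establish different substrate preferences. A twenty-minute assay may approximate an initial rate, whereas an eighteen-hour yield also reflects enzyme survival, product inhibition and exhaustion of accessible sites.

Stability is the first explanation to test. Incubate each enzyme for eighteen hours with and without cellulose, then assay residual activity on beta-glucan, allowing for adsorption. Run time courses on both substrates at several enzyme loadings. If the cellulose rates converge at early times, the ranking arises later in the reaction. Restored activity on adding fresh enzyme points to inactivation.

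Adsorption comes next, since surface charge and glycans affect binding even without a binding domain, and an enzyme stuck to the fibres may reach few chains. Measure free enzyme after pelleting the cellulose, and repeat the comparison with varied pH, added salt and deglycosylated proteins. A routine dose of BSA may be too little to block sticking. The dose these hydrolases need is uncertain, so titrate from 0.1 mg/ml to 30 mg/ml or more on both substrates, with matched blanks because protein interferes with some reducing-end assays. A gain confined to cellulose points to a surface effect.

The liquid-phase measurement also misses cuts that leave chains insoluble, so an endo-acting enzyme can appear poor. Measure reducing ends on washed, protein-free pellets with bicinchoninic acid, and profile soluble products by HPAEC. Comparing kcat/Km on cellohexaose and mixed-linkage oligosaccharides would separate linkage preference from surface access.

Differences surviving these tests would support biochemical specialisation. Assigning biological roles further requires activity on native walls at physiological pH, expression and localisation data, and ideally knockout phenotypes with cross-complementation.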